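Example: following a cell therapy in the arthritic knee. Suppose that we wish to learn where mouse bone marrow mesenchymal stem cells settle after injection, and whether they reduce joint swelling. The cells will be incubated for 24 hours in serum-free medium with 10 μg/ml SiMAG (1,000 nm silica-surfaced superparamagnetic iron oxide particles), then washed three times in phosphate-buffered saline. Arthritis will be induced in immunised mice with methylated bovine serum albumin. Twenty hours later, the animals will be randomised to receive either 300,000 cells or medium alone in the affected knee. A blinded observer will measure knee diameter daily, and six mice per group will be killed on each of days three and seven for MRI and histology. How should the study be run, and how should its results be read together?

Could the particles kill the cells or slow their division? That generally takes heavy iron loading. This dose is modest, the coated particles sit in endosomes, and washing removes most free ones, so the cells should behave essentially normally. Run the study as planned, with the usual viability count before injection. Compare swelling between groups over time, and match dark regions on gradient-echo MRI to Prussian blue staining in sections, using a donor marker to distinguish injected cells from macrophages that have acquired iron. Imaging and histology then show where the cells settled, while smaller knee diameters than in medium-only controls would show that the treatment reduces swelling.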